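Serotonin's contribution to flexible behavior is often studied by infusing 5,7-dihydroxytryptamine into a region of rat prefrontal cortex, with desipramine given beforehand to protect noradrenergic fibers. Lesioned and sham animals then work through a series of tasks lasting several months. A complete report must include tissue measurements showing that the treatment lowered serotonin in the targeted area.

Take those measurements from a separate, identically infused cohort with its own shams, killed when the decisive task starts. Allow about 16 × (SD/difference)² + 1 rats per group for 80% power at a two-sided alpha of 0.05.

Waiting until testing ends can miss the entire effect, because cell bodies largely survive and serotonin returns. An orbitofrontal loss of about four fifths at three weeks can vanish by about three months, so expect late values near sham. Medial prefrontal cortex recovers incompletely. The time course is sparsely documented, so pilot it under your conditions.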